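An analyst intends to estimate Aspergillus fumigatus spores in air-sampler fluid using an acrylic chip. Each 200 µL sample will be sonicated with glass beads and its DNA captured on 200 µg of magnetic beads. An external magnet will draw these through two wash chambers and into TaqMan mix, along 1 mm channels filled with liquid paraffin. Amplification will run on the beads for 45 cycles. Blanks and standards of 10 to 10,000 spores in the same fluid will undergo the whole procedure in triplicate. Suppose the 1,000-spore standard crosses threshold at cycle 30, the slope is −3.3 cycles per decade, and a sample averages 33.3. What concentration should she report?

Your sample crosses threshold 3.3 cycles after the 1,000-spore standard, which on this slope means tenfold less target, or 100 spores. That conversion holds if samples and standards lose similar fractions of their DNA along the way.

One place to lose it is at the water-oil interfaces, where surface tension can hold beads back. However, 200 µg of beads forms a substantial clump that a suitable magnet should pull through a 1 mm channel with little left behind. More importantly, your standards make the same journey, so any routine loss is already built into the curve. To cause even a twofold error, the sample would have to recover consistently half or twice as much as the standards, and nothing here suggests that. The slope of −3.3 also argues against recovery worsening at low input. Bead loss might matter near the detection limit, but this sample sits tenfold above your lowest standard.

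The beads could also inhibit amplification or absorb some fluorescence. Again, every standard contains the same bead mass, so a shift in threshold cycle cancels, and the slope corresponds to about 100% efficiency. Collected air may add inhibitors that clean sampler fluid lacks, but two washes and passage through oil should leave little carryover from an ordinary sample.

With the blanks negative, the result is about 100 spores in 200 µL, so the concentration to report is about 500 A. fumigatus spores per mL of sampler fluid, taking the standards as spores per 200 µL aliquot. Strictly, these are spore equivalents, since PCR counts DNA whether or not the spores are viable. Converting to spores per cubic metre of air would also require the total collection fluid volume and the volume of air sampled.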